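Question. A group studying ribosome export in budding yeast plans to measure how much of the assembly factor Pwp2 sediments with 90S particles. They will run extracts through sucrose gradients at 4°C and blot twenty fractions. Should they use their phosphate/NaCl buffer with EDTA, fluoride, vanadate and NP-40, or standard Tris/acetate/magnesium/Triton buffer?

Model answer. Fractionation can shed a particle's passengers and make them seem naturally free. That would be a concern with the exportin Crm1, whose pre-ribosome associations can vanish from pulldowns in the standard buffer yet are recovered in the phosphate one, for reasons still unknown.

Such a loss requires an association that the buffer fails to preserve. Pwp2, however, is an ordinary assembly factor, the class for which the standard buffer works well. Sedimentation also depends on intact particles, and magnesium helps keep their RNA folded, whereas coprecipitation in EDTA gives no assurance of integrity. The group should use the standard magnesium-containing buffer.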